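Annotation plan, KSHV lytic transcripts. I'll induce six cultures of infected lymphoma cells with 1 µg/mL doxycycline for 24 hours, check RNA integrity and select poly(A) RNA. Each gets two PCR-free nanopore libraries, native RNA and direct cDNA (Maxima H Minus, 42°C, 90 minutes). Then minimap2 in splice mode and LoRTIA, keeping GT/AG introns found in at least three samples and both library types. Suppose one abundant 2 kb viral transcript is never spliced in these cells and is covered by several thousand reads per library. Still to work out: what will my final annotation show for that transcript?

The step most able to invent an intron is reverse transcription. The enzyme can jump between short direct repeats, particularly across folded RNA, leaving a cDNA with an internal deletion that minimap2 may report as a splice. At 42°C and with several thousand reads per library, a few such molecules could appear. Because the jumps depend on sequence, they could recur across cultures, and an occasional one might have GT/AG boundaries. Replication and the motif filter alone would therefore not exclude them all.

However, each intron must also appear in the native RNA libraries. There the RNA strand itself passes through the pore, and any cDNA made during preparation is not read, so a reverse transcriptase jump leaves no gap in the sequence. Native RNA reads have their own errors, but these are mostly miscalls and short indels. They are very unlikely to produce an intron-sized gap at the same GT/AG coordinates as a cDNA artefact, repeatedly across samples. Any cDNA-only junctions will be discarded.

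Coverage is ample, and 2 kb is well within the reach of both methods. Some reads will be truncated at the 5′ end, but truncation does not create an internal junction.

The final annotation will show the transcript correctly as an unspliced, single-exon RNA of about 2 kb, with no introns assigned to it.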